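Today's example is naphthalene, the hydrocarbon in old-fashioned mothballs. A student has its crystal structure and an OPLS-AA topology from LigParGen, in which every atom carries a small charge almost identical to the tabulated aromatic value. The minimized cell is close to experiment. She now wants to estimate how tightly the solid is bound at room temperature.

Most people would simulate the crystal and a lone molecule and subtract, and here that is right. LigParGen becomes a concern when it gives hydrogen-bonding atoms much stronger charges than the tables do. In urea, that apparently yields an amorphous solid behind plausible energies and minimized cells. Naphthalene has no such groups, and her charges match the tables anyway.

So she equilibrates both systems at room temperature, takes the customary look at the packing, and computes E(crystal)/N − E(isolated molecule) from mean potential energies, for N molecules. She then compares its magnitude with the sublimation enthalpy.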